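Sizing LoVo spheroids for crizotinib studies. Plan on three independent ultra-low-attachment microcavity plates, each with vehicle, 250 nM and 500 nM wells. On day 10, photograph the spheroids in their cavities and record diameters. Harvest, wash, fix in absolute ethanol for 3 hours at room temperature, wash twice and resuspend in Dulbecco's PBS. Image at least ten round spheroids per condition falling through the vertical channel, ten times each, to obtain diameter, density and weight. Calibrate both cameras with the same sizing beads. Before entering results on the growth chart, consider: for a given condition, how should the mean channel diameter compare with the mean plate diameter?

Shared beads put both cameras on one scale, but the plate images show living spheroids, whereas the channel images show ethanol-fixed ones. A crosslinker such as paraformaldehyde would roughly preserve size. Three hours in absolute ethanol instead removes water, extracts lipids and coagulates proteins, and PBS usually reverses the shrinkage only partly. For scale, a 10% loss of diameter removes about 27% of the volume, and density and weight will also be altered, not necessarily equally across doses.

Use the live diameters for the growth chart, and run unfixed spheroids through the channel to measure the offset. Expect the mean channel diameter to be systematically smaller than the mean plate diameter.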